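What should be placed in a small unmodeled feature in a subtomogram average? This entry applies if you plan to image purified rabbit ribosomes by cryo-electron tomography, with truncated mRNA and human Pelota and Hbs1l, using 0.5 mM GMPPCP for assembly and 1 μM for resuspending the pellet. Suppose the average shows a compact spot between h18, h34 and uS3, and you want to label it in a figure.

Consider the added nucleotide first. This preparation can give GMPPCP-like density at the latch despite the low final concentration, although that has not been documented beyond anecdote. Collecting tilt series does not change what the particles carry.

Reading only the last buffer hides this candidate, so tabulate all reagents at their most concentrated step, entering GMPPCP as 0.5 mM. Exclude density belonging to Pelota's β3′-β4′ loop, then try GMPPCP in the spot. Do not borrow the yeast Hbs1 N-terminal label unless you see a fold or a link to a modeled chain, because that contact is missing from maps of this mammalian complex.

Where vacant-channel maps with and without GMPPCP are on hand, filter them to a common resolution and confirm that they contain the same factors. A spot that follows the reagent favors a ligand from your preparation over a co-purified one.

Leave the spot unassigned if the average is too coarse to judge, the fit is poor, or the density remains without GMPPCP. Otherwise, label it a probable reconstitution artifact, put the assembly concentration in the legend, and attach no function to it.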